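A biochemist choosing a fuel for cell-free protein synthesis would naturally regard desalted yeast extract as neutral ground. It actually favours creatine phosphate. Fructose bisphosphate, which can win in crude extract, depends on the extract's own metabolism, and desalting probably removes small molecules that this requires.

More broadly, when rivals have different requirements, the choice of common conditions can pick the winner.

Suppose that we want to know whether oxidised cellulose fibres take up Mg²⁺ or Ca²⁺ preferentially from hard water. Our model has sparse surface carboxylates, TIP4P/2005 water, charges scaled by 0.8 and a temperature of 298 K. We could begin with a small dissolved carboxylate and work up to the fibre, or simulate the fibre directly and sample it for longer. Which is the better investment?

| Cell-free synthesis | Fibre simulation |
|---|---|
| Desalted extract for both fuels | A factor of 0.8 for both ions |
| Creatine phosphate, well suited | Mg²⁺, possibly well described |
| Fructose bisphosphate, underrated | Ca²⁺, possibly underbound |

The direction comes from acetate in SPC/E water, where uniform scaling invents a magnesium preference of roughly 3 kJ/mol, probably by taking too much charge from calcium. With another material and water model this is only a suspicion, but longer sampling couldn't settle it, and we might dismiss a useful calcium sorbent.

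Start small, and calibrate each ion separately against acetate in your own water model and at your own temperature. Treat 0.80 for Mg²⁺ and 0.85 for Ca²⁺ as first guesses, apply each to the carboxylate too, and keep the total charge zero. Adjust until the standard binding free energies agree with experiment. Then recheck with a sugar acid resembling the surface groups, and report the fibre's selectivity beside these baselines.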